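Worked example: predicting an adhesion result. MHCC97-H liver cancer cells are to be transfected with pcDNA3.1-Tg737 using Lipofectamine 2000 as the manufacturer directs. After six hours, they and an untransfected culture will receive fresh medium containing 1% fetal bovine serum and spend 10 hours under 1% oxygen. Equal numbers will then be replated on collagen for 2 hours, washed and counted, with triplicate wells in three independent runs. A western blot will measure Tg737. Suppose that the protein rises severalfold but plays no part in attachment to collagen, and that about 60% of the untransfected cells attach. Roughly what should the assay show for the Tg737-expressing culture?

If Tg737 plays no part in attachment, I need only ask whether anything else separates the cultures. One has received lipid and plasmid while the other has not, so transfection stress could lower attachment, particularly when followed by low serum and hypoxia.

How large would that be? To drag attachment from 60% to 40%, a third of the replated cells would have to be dead or unable to adhere. That seems too much for a standard six-hour exposure in a robust hepatoma line, followed by fresh medium and only ten hours of conditions that both cultures share. Cells that die and float off are mostly discarded before harvest, and replating equal numbers corrects for that loss. Two hours on collagen also gives mildly stressed cells time to attach. If roughly 5 to 10% were still impaired, I would see about 54 to 57% attachment. An empty-vector control would be needed to assign any difference to Tg737, but its absence gives me no reason to predict a large one.

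I therefore expect roughly 60% of the Tg737-expressing cells to attach, perhaps a few points fewer, despite the severalfold stronger band on the blot.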